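An antibody stripped of its sugars is meant to show what happens when it coats a target but cannot recruit killer cells. Yet at high doses, sensitive killer cells from donors still attack, possibly because weak contacts add up or a little intact antibody remains.

Enzymologists build a similar control by replacing a lysine that helps a kinase bind ATP. An unusual kinase can keep about half its activity afterwards, perhaps because its rigid core tolerates the change. In both cases the control is zero only by design, and comparing against it shrinks the real effect.

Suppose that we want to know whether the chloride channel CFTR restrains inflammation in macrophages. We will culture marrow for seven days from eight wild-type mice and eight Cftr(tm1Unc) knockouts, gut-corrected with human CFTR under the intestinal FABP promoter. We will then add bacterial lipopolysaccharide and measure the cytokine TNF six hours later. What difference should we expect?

Here too, an absence is being inferred from a design, and anything left running will narrow the comparison. The promoter is trusted to keep CFTR out of macrophages, as sugar removal is trusted to silence the antibody. The difference is that these mice carry a second, intact gene, so disabling the first more thoroughly would achieve nothing.

Analogy cannot tell us how much is expressed, but the amount is known: human CFTR RNA in these macrophages roughly equals the normal mouse level. Expect a largely wild-type response, possibly with less TNF. Rescue by the human channel is plausible though unproven, so that result cannot show that CFTR is dispensable.

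Use knockouts without the transgene, alongside wild-type littermates. On DNase-treated RNA from the differentiated macrophages, run one RT-PCR for the disrupted mouse region and another for human CFTR, with wild-type macrophages and CFTR-expressing human epithelial cells as positive controls. Then confirm that the protein is missing with an antibody that recognises both species.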